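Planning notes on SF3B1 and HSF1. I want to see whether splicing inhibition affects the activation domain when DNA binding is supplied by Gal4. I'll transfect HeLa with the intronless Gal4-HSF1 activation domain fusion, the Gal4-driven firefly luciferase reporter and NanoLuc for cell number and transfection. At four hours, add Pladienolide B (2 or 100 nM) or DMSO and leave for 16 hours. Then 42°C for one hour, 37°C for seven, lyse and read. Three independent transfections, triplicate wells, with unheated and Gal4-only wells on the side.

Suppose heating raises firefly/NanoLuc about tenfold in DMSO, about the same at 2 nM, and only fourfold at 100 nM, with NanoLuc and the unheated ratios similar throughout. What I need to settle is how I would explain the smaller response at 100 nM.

I'll follow a cell through the schedule. The drug arrives four hours after transfection, before much plasmid protein has accumulated, so nearly all the NanoLuc and Gal4 fusion are made under treatment. Over the next 16 hours, 100 nM Pladienolide B disrupts splicing of many endogenous transcripts, while the intronless fusion escapes that direct effect.

Could the cell simply be failing to express genes by then? Stable NanoLuc alone might hide a late decline, but firefly turns over within hours. With both NanoLuc and the unheated ratio unchanged, a general collapse large enough to explain the result seems unlikely.

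At 42°C, much of the existing firefly unfolds, and a treated cell may refold it poorly because it induces fewer chaperones. But that pool corresponds to only about one unit of a tenfold signal. Even losing all of it would take ten to roughly nine, nowhere near four. Most of the measured enzyme is made during the seven hours back at 37°C and never experiences the heat. To explain the gap, the cell would have to lose about two-thirds of this new output through poor folding or slow recovery of translation. Some loss is plausible, but the shock is moderate, recovery is long, and the constitutive chaperones evidently support normal firefly production in unheated treated cells. I would expect it to be a secondary contribution.

I would explain the smaller response as most likely reflecting weaker heat-induced transactivation by the HSF1 activation domain at 100 nM, with no detectable effect at 2 nM. Because Gal4 supplies DNA binding, the effect would not require a change in HSF1's own DNA binding or in splicing of its transcript. After 16 hours it could well be indirect, through depletion of a regulator or coactivator. Measuring firefly mRNA shortly after heating and blotting for the fusion would firm up that reading.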